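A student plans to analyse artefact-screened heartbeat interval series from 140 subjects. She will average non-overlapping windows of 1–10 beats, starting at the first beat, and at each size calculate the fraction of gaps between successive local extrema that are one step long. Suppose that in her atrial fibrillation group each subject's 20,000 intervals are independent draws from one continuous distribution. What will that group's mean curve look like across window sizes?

I first need to know what averaging does to these series. Non-overlapping windows share no beats, so their means are still independent draws from a common continuous distribution. That distribution narrows and changes shape as the window grows, but extrema depend only on rank order, and every ordering remains equally likely. The differences in spread between window sizes, and between subjects, really do drop out.

Now I can work out the level. A point is an extremum in four of the six orderings of three values, so with probability 2/3. A one-step gap needs two adjacent extrema, meaning that four consecutive values zigzag. Ten of the 24 orderings do that, giving 5/12. The fraction of gaps that are one step long is therefore 5/12 divided by 2/3, or 5/8.

Could always starting at the first beat matter? Shifting the start changes which beats are averaged and would nudge an individual's value. To bias the group curve, though, there would have to be some structure tied to beat position, and independent, identically distributed intervals have none. Every offset has the same expectation.

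The other thing that differs across window sizes is series length, which falls from 20,000 to 2,000 points. Even the shortest series has about 1,330 gaps, so I'd roughly estimate a scatter of 0.01 to 0.02 per subject, and less for the group mean. Any bias from the ends is of order one part in a thousand or smaller, too little to create a visible trend.

I expect the group's mean curve to be flat at about 0.625 across window sizes 1 to 10, with slightly more random scatter at the larger windows.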